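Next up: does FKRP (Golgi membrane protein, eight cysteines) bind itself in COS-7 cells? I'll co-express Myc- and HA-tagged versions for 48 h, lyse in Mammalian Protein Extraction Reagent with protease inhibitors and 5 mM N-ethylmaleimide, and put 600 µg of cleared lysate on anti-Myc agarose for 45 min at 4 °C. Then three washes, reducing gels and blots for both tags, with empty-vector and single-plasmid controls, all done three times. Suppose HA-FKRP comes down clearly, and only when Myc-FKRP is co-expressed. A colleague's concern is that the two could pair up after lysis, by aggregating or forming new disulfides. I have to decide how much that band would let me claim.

The HA band reports HA-FKRP retained on anti-Myc beads through three washes. If FKRP did not associate with itself, the band should be absent unless something else linked the tags. Direct sticking to the resin or antibody cross-reaction would also appear with HA-FKRP alone, so the single-plasmid control excludes these.

New disulfides are a reasonable concern for a protein with eight cysteines, since lysis exposes free thiols to oxidation. However, 5 mM N-ethylmaleimide is present from the moment of lysis, is in large excess over lysate thiols at ordinary protein concentrations, and caps accessible cysteines quickly. That blocks both oxidation and thiol–disulfide exchange. Enough escaping to produce a clear band is unlikely.

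Noncovalent aggregation, or shared residence in incompletely dissolved membrane, is not prevented by alkylation. Yet detergent extraction greatly dilutes the proteins relative to the Golgi membrane, clearing removes large aggregates, and binding lasts only 45 minutes in the cold. These conditions favour survival of existing complexes over formation of new ones, and nothing described points to aggregation. Mixing separately transfected cells before lysis would test post-lysis pairing directly and should give little or no HA signal. An unrelated Golgi membrane protein would serve as a check for membrane carry-over.

The band therefore supports the claim that tagged FKRP self-associates when expressed in COS-7 cells, most likely in complexes formed before lysis. The colleague's concern does not overturn that reading, and the mixing control is a cheap confirmation. The claim should stop short of direct contact, a dimer specifically, disulfide linkage or behaviour at endogenous levels, since a co-immunoprecipitation read on reducing gels establishes none of these.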